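**When a marked strain performs poorly**

Big yeast colonies look like the successes after CRISPR editing. Yet when the editing plasmid has two copies of the GAL1 promoter, they tend to be unedited. Recombination probably deletes editing machinery, freeing those cells to grow faster.

Likewise, few integrated HIV reporter copies in an older T cell culture suggest that little virus integrated. But the number falls with time, probably because cells expressing viral genes get outgrown. In both cases, growth changes who is counted.

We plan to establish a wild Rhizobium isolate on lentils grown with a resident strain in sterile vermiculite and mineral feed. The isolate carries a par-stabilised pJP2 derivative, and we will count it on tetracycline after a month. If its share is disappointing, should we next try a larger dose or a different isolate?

Here too, a population multiplies with nothing enforcing an added trait, so cells lacking it can accumulate. Plasmid-free rhizobia correspond to the escaped yeast, and the month on roots to the ageing T cell culture. They would go uncounted, and we might replace a good inoculant.

Some wild isolates readily lose this plasmid despite its RK2 par genes. Unlike the yeast, they need show no growth difference, so test directly before changing anything.

1. Grow the isolate alone, without antibiotic, for 20 generations in broth and a month on lentils.
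2. Plate nonselectively and patch at least 100 colonies from each onto tetracycline.
3. If loss appears, identify sensitive colonies from mixed pots by strain-specific PCR, and recalculate its share.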